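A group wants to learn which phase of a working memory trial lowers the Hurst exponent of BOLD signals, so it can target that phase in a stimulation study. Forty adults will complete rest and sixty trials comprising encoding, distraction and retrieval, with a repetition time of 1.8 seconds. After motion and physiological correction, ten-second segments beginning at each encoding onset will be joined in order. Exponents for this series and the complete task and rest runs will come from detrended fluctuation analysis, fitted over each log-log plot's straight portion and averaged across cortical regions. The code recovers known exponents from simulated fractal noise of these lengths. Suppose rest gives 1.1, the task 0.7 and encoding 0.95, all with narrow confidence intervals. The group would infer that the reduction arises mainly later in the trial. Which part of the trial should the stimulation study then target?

An exponent describes how fluctuations grow across a range of timescales, so I have to consider which timescales the encoding series contains. Ten seconds at a repetition time of 1.8 seconds gives five or six samples, and sixty segments give roughly 330. Almost every window used in the fit will cross a join. The value of 0.95 therefore mostly describes relationships between separate trials, with the intervening time removed.

I have little concern about the code, since it recovers known exponents at these lengths, and motion and physiology have been corrected. But the simulations test fractal noise without this cutting and joining. Narrow intervals and a straight stretch of plot cannot exclude a bias shared by all forty participants.

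What does the cutting do to the task signal? The complete run contains a rise and fall with every trial. That adds fluctuation around the trial's duration and can flatten the plot at longer scales, lowering the fitted exponent. Taking the same portion of every trial discards much of that cycle while retaining slow drift between trials. The exponent could then move back towards rest whichever portion I chose. The joins also introduce jumps, which can pull it down, so I cannot predict the net bias. Retrieval segments might give 0.95 too, and the group's reasoning would then place the reduction everywhere except retrieval.

Timing weakens the label further. BOLD peaks about five seconds after neural activity and subsides slowly, so an encoding segment misses part of its own response and may contain the previous retrieval. The three numbers cannot be read as a small early drop and a larger late one.

I would not choose a stimulation target from these results, and I am confident of that even though a later phase could prove important. I would first apply identical cutting to rest and to each lag-adjusted phase, to learn whether any phase differs once all the series have been assembled alike.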